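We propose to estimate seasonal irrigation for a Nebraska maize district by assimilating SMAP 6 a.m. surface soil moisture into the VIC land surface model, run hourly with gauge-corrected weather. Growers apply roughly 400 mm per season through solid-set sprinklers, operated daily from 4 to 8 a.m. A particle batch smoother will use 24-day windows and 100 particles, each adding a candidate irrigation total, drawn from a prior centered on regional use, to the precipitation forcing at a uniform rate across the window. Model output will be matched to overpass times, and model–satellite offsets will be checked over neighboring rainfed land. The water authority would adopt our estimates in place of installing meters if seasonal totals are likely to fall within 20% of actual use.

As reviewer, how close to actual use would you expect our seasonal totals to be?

Spread over a season of roughly 100 days, 400 mm amounts to about 4 mm daily. Your growers deliver that at 1 mm per hour around dawn, whereas your particles would deliver it as a continuous drizzle of about 0.17 mm per hour. The smoother can recover the right total only if both schedules produce similar surface moisture at 6 a.m.

In a slowly draining soil layer they might, since the overpass falls halfway through watering. However, water added to VIC's precipitation also fills its canopy store. Under developed maize, much of a light daytime drizzle could evaporate from the leaves without reaching the soil, while real dawn irrigation quickly saturates the canopy and drips through. Reduced transpiration would return only part of that loss to the surface layer. SMAP also sees the top few centimeters while they are being wetted, before the water has spread downward. Both effects should make a particle carrying the correct total look too dry, so the smoother would favor excessive irrigation, though results on this timing effect differ between research groups.

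The sprinklers also leave water on the leaves during the overpass, which alters microwave emission and masks the soil. That could offset some of the bias, but there is no reason to expect dependable cancellation.

Your safeguards address other problems. Gauge correction makes missing rainfall an unlikely source of large error, and matching overpass times removes a sampling mismatch, though it leaves the watering schedule wrong. The rainfed comparison can reveal a general offset but cannot expose errors that arise only under sprinklers. More particles would not help because all share the same schedule, and the bias would recur in successive windows. A tight prior might hold the answer near regional use, but that would not amount to measuring this district.

I would therefore expect your totals to run high, more likely than not by over 20%. I am moderately confident of the direction and much less sure of the size. I recommend applying each particle's water from 4 to 8 a.m., then checking the revised estimates against one season of temporary metering on representative farms before the authority forgoes meters.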